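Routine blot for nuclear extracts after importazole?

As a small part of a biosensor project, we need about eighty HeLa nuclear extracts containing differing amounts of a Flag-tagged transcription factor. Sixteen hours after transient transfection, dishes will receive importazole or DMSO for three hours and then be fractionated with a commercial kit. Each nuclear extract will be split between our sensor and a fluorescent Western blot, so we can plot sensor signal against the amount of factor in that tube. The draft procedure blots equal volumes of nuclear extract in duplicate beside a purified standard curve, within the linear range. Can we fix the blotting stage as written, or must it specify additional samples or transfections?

The quantity required is the amount of tagged factor in each tube. Sensor and blot sample the same extract, so anything that changes that amount before the split moves both readings together. Transfection efficiency may vary severalfold, and three hours of importazole may only partly shift a nuclear pool built up over the preceding sixteen. Both affect where a point falls along the plot without making its measured amount wrong.

The same reasoning covers fractionation. Cytoplasmic carryover or uneven nuclear recovery would matter for a claim that importazole blocks import, which would call for cytoplasmic fractions, compartment markers and expression controls. Here, factor that leaks into the extract is still factor in the tube. Equal-volume loading is also appropriate, because it gives concentration directly, whereas normalizing to a housekeeping protein would distort the comparison with what the sensor receives.

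The remaining errors are those arising after the split. Saturation would compress the upper end of the plot, but the procedure already stays within the linear range. Eighty extracts in duplicate occupy 160 lanes, or roughly ten to sixteen gels, and running samples beside purified standards puts these on a common scale. Duplicates expose loading and transfer errors, typically around 10 to 20%, which are modest against severalfold differences in content. Unrelated anti-Flag bands are generally separated by size, with the standard identifying the correct position.

Additional replicate transfections would only add points to a plot that already has about eighty, each carrying its own measured value. No treatment mean is being estimated.

Fix the blotting stage as written. Duplicate equal-volume lanes read against the purified curve can be relied on to give the amount of factor in each extract, and no additional samples or transfections are needed.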